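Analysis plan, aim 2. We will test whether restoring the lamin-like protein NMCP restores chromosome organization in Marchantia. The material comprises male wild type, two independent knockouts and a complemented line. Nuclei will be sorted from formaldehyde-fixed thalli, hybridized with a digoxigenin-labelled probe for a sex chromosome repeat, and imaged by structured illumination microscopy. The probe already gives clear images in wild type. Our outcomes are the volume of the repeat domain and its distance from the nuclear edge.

Fixation will start at 0.1% formaldehyde and will be tested in all four lines before the main collection. A concentration that suits wild type can abolish the FISH signal in an NMCP knockout, even at an abundant repeat. Fixing strongly to preserve fine structure could therefore leave nothing to measure, whatever the microscope's resolution.

1. Stock volume will equal final volume × target concentration / stock concentration. For 40 mL at 0.1%, this is 250 µL of 16% stock.
2. Each line will be piloted at 0.1%, 0.3% and 1%, for 30 minutes under vacuum at one temperature.
3. We will select intact nuclei in the DAPI channel and then record the fraction with signal. Faint, diffuse domains will count, because requiring a bright spot could exclude the most altered nuclei.
4. We will adopt a single concentration that gives high, comparable detection and intact outlines in every line.
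5. If a knockout stays blank, we will hybridize its chromosome spreads, fixed in 3:1 ethanol and acetic acid. Signal there will exclude loss of the repeat and direct us to sample preparation, beginning with less formaldehyde.
6. We will verify that the wild-type domain remains compact and peripheral. Because that cannot exclude damage confined to knockouts, we will also compare nuclear size and shape before and after hybridization in each line.
7. Volume and edge distance will be compared only among identically fixed samples, with detection rates reported alongside.

The starting concentration has only qualitative support, from one Marchantia repeat with antibody detection, so our pilot will decide the final value. Crosslinks may obstruct denaturation or probe entry, but that explanation is untested. A change of locus or a move to directly labelled oligos will require a new pilot. Separate samples for protein immunostaining will be fixed at 1%.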